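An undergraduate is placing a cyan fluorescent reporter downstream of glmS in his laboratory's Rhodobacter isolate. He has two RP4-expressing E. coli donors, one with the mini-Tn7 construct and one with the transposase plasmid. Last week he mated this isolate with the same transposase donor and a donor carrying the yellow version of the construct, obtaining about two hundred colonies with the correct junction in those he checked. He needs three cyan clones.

**1. What is the usual approach, and its flaw?**
Triparental mating combines the recipient with both donors. In wild-type R. sphaeroides it can give no colonies, which calls for an added conjugal helper strain or tnsABCD pre-expression in the recipient.

**2. Does that concern apply here?**
No. The same isolate just gave plentiful, verified integrants with a nearly identical construct, so recovery is not limiting.

**3. What should he do?**
He should repeat his triparental mating unchanged, select as before, and confirm the insertion junction by PCR in three clones.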